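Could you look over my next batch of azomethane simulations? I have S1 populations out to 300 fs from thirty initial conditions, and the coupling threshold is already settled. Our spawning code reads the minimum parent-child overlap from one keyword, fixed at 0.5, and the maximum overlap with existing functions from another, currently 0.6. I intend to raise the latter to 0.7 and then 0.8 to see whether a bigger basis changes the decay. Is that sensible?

Population curves like yours develop as trajectories enter regions of strong coupling and create children on the other state, into which amplitude can flow. Each child must resemble its parent when created and must not duplicate the existing basis after back-propagation.

Raising an overlap limit backfires when one number governs both requirements, as omax does in standard FMS90. There, relaxing the duplication test also demands closer resemblance to the parent, which can remove useful spawns and slow the decay. Your code has two keywords, and the parent requirement stays at 0.5, so that conflict is absent.

Go ahead with your scan. Run 0.7 and 0.8 from the same thirty initial conditions, leaving everything else unchanged. Overlay the S1 curves and record the basis sizes. As with any increasingly overlapping Gaussian basis, watch the norm and the conditioning of the overlap matrix. If the curves agree to the precision you need, use the cheapest setting. If they are still moving, extend the scan for as long as the propagation remains numerically stable.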